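A large difference in one component looks small once it is measured together with components that do not differ. Certain regions of a fruit fly's upper brain, for instance, are markedly larger in males. Conventional anatomical boundaries lump pieces of them with tissue that is alike in both sexes, so compartment volumes miss the contrast. The units of measurement need to follow the effect.

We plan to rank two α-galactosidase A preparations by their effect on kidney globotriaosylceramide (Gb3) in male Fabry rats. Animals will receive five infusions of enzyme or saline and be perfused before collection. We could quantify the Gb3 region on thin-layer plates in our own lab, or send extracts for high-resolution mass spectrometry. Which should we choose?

The plate region, like a brain compartment, encloses several things, and any that remain constant will dampen the contrast. Responsive Gb3 species match the enlarged regions, and resistant species match the surrounding tissue. The preparations could then appear falsely similar.

In Fabry mouse kidney, treatment reduces non-hydroxylated Gb3 but leaves mono- and di-hydroxylated Gb3 almost untouched. Rats may do the same, so choose mass spectrometry, which can settle it.

1. Request all three classes across about C16 to C26, including unsaturated forms.
2. Normalize to internal standard and protein, then sum each class per rat.
3. Check whether hydroxylated species are present and remain near saline levels.
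4. If so, rank preparations on the non-hydroxylated sum and tabulate the hydroxylated classes separately.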